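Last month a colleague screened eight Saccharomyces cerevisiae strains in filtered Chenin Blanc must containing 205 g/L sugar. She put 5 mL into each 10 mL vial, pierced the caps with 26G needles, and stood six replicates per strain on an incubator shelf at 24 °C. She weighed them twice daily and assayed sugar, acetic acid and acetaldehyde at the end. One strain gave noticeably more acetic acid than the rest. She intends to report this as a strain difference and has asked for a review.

Her reading is reasonable, and she can proceed with an ordinary comparison of strains.

High acetic acid in vented 10 mL vials deserves suspicion when the vials have been shaken. Agitation makes replicates disagree, probably by bringing in oxygen. With 5 mL it usually lowers acetic acid, but with only 3 mL it pushes both acetic acid and acetaldehyde far beyond wine levels, even though average CO2 curves resemble those of larger shaken vessels.

Her vials held 5 mL and stood on a shelf. That is the most repeatable of the arrangements tested, so there is no shaking effect to remove and no reason to ferment again on that account. She should finish as follows.

1. Divide each mass loss in grams by 0.005 L, and smooth each curve by loess with a span of 0.45.
2. Calculate theoretical CO2 as 0.482 × 205, or 98.8 g/L.
3. Take lag as the time to 2 g/L. Report the times to 35%, 50% and 80% of theoretical CO2, each minus lag.
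4. Confirm that residual sugar is below 1.5 g/L before comparing end products.
5. Calculate each trait's coefficient of variation within each strain as 100 × standard deviation / mean, then average over strains. Total CO2 loss should come in below about 3%.
6. Compare strains by analysis of variance with Tukey's test, and report the differences with confidence intervals. For context, give the usual wine ranges of about 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde.

Laboratories have had mixed results with vial conditions, so step 5 is her check that this arrangement works on her own bench. If the wines are dry and the gap exceeds replicate scatter, she can report that this strain makes more acetic acid in this must.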